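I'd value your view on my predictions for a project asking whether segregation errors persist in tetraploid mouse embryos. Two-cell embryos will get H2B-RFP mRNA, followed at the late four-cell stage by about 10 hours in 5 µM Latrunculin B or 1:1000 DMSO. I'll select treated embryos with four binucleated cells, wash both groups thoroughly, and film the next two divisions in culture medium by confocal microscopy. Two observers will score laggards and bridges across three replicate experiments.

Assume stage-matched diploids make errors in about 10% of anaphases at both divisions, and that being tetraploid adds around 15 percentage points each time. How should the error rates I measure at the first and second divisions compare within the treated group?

Suppose the DMSO embryos looked normal but my comparison between divisions was wrong. The step they cannot check is latrunculin exposure, which might itself cause errors and inflate the first division. To create a convincing decline, it would need to add something like ten percentage points. But latrunculin B binds actin monomers reversibly and washes out quickly, while the next mitosis comes hours later. The mitosis that occurred in the drug isn't scored, and normal furrowing in the movies would show that actin has recovered. A large carryover therefore seems unlikely. Diploids exposed only during interphase would test it directly.

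Could binucleation make the first division special? In somatic cells, failed cytokinesis leaves extra centrosomes, which promote multipolar spindles and laggards. Mouse embryos at this stage lack centrioles, however, and the two chromosome sets should generally gather on one bipolar spindle after nuclear envelope breakdown. Their daughters remain tetraploid, so the assumed penalty applies again.

I also wonder whether error-prone cells could arrest and disappear from the second count. Cleavage-stage blastomeres tolerate tetraploidy and missegregation well, and tetraploid embryos routinely reach the blastocyst stage, so I expect little selection over one cycle.

I would predict errors in about 25% of anaphases at both divisions, against about 10% in diploids, with no substantial rise or fall within the treated group. The treated four-to-eight and eight-to-sixteen-cell divisions should be matched to the control eight-to-sixteen and sixteen-to-thirty-two-cell divisions, since the treated embryos have skipped one cytokinesis.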